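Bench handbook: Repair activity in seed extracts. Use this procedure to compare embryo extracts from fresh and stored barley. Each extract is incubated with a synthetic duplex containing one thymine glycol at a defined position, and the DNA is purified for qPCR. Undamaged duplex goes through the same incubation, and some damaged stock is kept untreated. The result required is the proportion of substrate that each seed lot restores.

1. Design the test primer to finish one nucleotide beyond the glycol, with A opposite the lesion as its second-last base. Expect damaged strands to lag by five or six cycles. Primers that stop earlier leak more, making inactive extracts look active.
2. Use non-proofreading Taq, because proofreading removes all but about a cycle of that lag.
3. Try endings from −1 through +2 on both pure substrates, since the best position is not established for every sequence. Keep the biggest lag that leaves undamaged DNA amplifying well.
4. Use a complementary strand with a blocked 3′ end and no second-primer site, so it cannot mimic repair.
5. Start with 1 attomole to 1 femtomole. Run ten cycles descending from 64 to 60 °C, then thirty at 60 °C, to lower background further.
6. Correct for recovery by subtracting a lesion-free amplicon's Ct on the same molecule. Subtract the undamaged control's difference to obtain ΔΔCt.
7. Assuming doubling, calculate f = 2^(−ΔΔCt). Report (f − b)/(1 − b), where b is the untreated stock's f, because some leak remains. Verify with known mixtures.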